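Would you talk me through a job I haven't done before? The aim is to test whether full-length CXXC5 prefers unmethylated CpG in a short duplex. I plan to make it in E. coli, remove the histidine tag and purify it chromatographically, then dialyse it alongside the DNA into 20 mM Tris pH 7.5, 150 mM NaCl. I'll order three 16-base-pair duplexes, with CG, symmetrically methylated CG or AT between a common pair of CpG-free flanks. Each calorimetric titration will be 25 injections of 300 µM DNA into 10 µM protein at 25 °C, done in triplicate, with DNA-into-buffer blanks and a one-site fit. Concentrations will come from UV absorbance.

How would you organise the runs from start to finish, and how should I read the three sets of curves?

The comparison depends on the duplexes differing only at the centre. Flanks can influence affinity, and their contribution need not cancel exactly if the protein slides to other sites. However, they are identical and CpG-free, and the methylated duplex even retains the same base sequence. They could add weak background binding or alter the size of a preference, but they could hardly create one between CG and methylated CG.

Concentration errors also need a look. The same protein stock serves all three duplexes, so inactive protein or an absorbance error mainly shifts the fitted stoichiometry. DNA errors are separate for each duplex and carry into Kd, but roughly 10% cannot imitate a severalfold preference.

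The work starts with purifying the protein, avoiding EDTA to preserve its zinc and checking that A260/A280 shows no substantial bacterial nucleic acid. The strands are annealed in equimolar amounts, and protein and duplexes are dialysed in separate bags in one bath, using a cutoff near 3.5 kDa. After spinning, concentrations are measured, with DNA expressed as duplex. The dialysate serves for all dilutions and rinses. Each duplex gets its own buffer blank and three titrations with fresh protein, in rotating order. Injection volumes should reach a molar ratio of at least three, with a return to baseline between injections. The small first injection is discarded and the blank subtracted before fitting.

The design should answer the question as planned. At 10 µM protein, Kd values of roughly 0.02–2 µM will give well-defined curves. The likeliest result is a saturating CG curve with stoichiometry near one, and shallower or nearly flat methylated and AT curves. Tighter binding to CG than to AT shows CpG recognition, while tighter binding than to methylated CG shows a preference for the unmethylated form in this sequence context. The comparison should use Kd, since peak height also depends on enthalpy, and a flat trace should be reported as no binding detected, without forcing a fit.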